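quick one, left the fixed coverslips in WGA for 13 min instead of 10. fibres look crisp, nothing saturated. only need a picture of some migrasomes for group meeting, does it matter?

No, it doesn't matter. Ten minutes is a convenient staining time rather than a strict limit, and on fixed cells three extra minutes will at most give you a slightly brighter signal. Crisp fibres and no saturation mean the stain has worked, so go ahead and use those coverslips.

If you already have an image you like, add a scale bar and you're done. If you still need to take it, this is what I'd do:

1. Pick a fairly isolated cell with a clear trail of retraction fibres and a few round migrasomes at the tips or branch points. Keep part of the cell body in the frame so that people can see where the fibres come from.

2. Use a 60x or 63x oil lens and set the exposure on the migrasomes. They are usually dimmer than the cell body, which can be left bright for this purpose.

3. On a confocal, take a short stack from the glass to about 3 µm above it, in steps of roughly 0.3 µm. On a widefield microscope, one well-focused plane is usually enough.

4. In Fiji, make a maximum projection of the slices containing the fibres and migrasomes, then adjust brightness and contrast across the whole image. Greyscale or inverted greyscale shows thin fibres much better on a projector than red or blue does.

5. Add a 10 µm scale bar through Analyze, Tools, Scale Bar, and export a copy as a PNG so that compression doesn't blur the fibres. An enlarged inset of one or two migrasomes helps people at the back of the room.

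Keep the coverslips in the dark at 4 °C in case someone at the meeting asks to see another field.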